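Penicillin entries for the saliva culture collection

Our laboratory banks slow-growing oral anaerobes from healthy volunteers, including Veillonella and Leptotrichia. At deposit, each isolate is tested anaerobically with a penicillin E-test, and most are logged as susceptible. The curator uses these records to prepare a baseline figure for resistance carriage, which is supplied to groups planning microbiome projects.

These records combine penicillin, strips and fastidious anaerobes, a combination prone to falsely low readings.

1. Retest all susceptible entries, or a random subset, by agar dilution, because overlooked resistance sits among them. Keep the breakpoint unchanged so that results are comparable.
2. Calculate carriage as p + (1 − p)q, which restores the missed isolates. Here p is the confirmed strip-resistant fraction, and q is the resistant share of retested susceptible entries.
3. Mark unconfirmed figures as probably too low. Apply no fixed correction, because the size of the bias is uncertain.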